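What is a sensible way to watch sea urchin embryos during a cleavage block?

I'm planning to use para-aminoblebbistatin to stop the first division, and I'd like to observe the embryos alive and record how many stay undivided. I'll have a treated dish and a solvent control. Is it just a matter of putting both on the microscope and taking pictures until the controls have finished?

Add a treated dish that stays in the dark. The drug is often regarded as photostable, yet arrested Strongylocentrotus purpuratus embryos start constricting under 5–7 minutes of intense white fiber-optic light and can divide while still bathed in it. Whether an ordinary microscope lamp does this, or other species respond, remains open. With only your two dishes, you couldn't distinguish release from a block that never worked.

Keep your treated stock covered, and split a portion between your real viewing conditions and darkness. Hold the temperatures equal, looking out for heat from the lamp. When the solvent control has divided, score the treated pair together. Escape means a pronounced furrow or full division. Stretching, a slight waist and two nuclei are all compatible with arrest.

If both escape, check the dose (100 µM holds S. purpuratus), dissolution and timing. If just the viewed dish escapes, abandon that exposure, count from unexposed aliquots, and test whether less light and heat solves it. If neither escapes, go ahead and watch under those conditions.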